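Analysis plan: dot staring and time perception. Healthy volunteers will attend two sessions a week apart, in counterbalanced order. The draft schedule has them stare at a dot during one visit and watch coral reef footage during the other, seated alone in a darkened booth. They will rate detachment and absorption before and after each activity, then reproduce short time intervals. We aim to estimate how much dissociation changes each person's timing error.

The reef visit involves passive, solitary viewing in low light, which itself raises depersonalization/derealization in average and high trait dissociators. Subtracting that visit could therefore cancel part of the effect we seek. We will replace the footage with a factual article, read in the same booth and lighting for equally long. The primary contrast will be error after staring minus error after reading. Because reading is only lightly validated and can increase absorption, we will report its own before-and-after changes on both ratings across trait scores collected on another day.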